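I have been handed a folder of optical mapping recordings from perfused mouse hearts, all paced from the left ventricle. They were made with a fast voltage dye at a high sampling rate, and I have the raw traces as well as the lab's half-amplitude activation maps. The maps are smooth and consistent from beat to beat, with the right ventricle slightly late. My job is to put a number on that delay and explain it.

I should inspect the upstrokes and retime them by their derivative before explaining anything. Over the thin right wall, a fast rise is often followed by a slow one, probably from the septum. That raises the peak and makes half amplitude about 2 ms late, which could be my whole delay. It would recur on every beat, so the consistency does not reassure me.

First I will sort minimally filtered traces into uniform, slow-then-fast and fast-then-slow shapes, and see whether the last group overlaps the late region. Next I will time all sites at the Savitzky–Golay derivative peak, using the shortest stable window and checking that it picks the first fast phase. Then I will map the difference between the timings and recompute the delay.

I expect about half the bias to survive, so even 1 ms could be false. Those sizes have little evidence behind them, and I won't subtract them. I will ask for unipolar electrograms and compare against their steepest downstrokes. Until then, I will give both timings without blaming conduction for a small lag at two-phase sites.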